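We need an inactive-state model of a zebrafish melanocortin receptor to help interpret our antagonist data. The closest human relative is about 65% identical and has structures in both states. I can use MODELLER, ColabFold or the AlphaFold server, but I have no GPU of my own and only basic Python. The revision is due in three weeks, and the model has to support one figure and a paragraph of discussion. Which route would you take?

I would use MODELLER with the inactive human structure as the template. At 65% identity it should be reliable, preserves the state you need and runs on a laptop, whereas AlphaFold may return an active or intermediate conformation.

- Remove any fusion partner, trim the disordered termini and check the alignment against GPCRdb.
- Preserve the extracellular disulfides and any pocket calcium ion, which matters for melanocortin ligand binding.
- Adapt the basic automodel script to build 50 models, rank them by DOPE score and check the best in MolProbity.

For the figure, overlay the template's antagonist and highlight pocket residues that differ in zebrafish, without leaning on loop details. Allow two or three days. If the scripting slows you down, SWISS-MODEL with the same template will do the job in a browser.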